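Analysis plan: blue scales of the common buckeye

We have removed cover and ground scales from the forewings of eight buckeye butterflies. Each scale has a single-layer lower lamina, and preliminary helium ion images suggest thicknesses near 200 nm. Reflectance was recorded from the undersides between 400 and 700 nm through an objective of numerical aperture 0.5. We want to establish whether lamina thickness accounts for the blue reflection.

We will compare spectra with empirically corrected predictions. Measured peaks and troughs tend to lie 40–80 nm redward of ideal-film calculations, so demanding direct agreement could wrongly exclude the lamina. Neither tilt nor metal coating explains this offset.

1. We will measure thickness edge-on, where the visible face switches from upper to lower, taking at least twelve readings across three scales of each type.
2. We will calculate spectra with maxima at λ = 2nd·cosθ/(m + ½), using n = 1.56, thickness d, internal angle θ and integer m, and average over thicknesses and illumination angles.
3. We will add 40–80 nm to each feature. A 200 nm lamina gives about 405 nm through our objective, so our prediction becomes 445–485 nm.

Because experience differs between laboratories, we will fit our own wavelength offset on five butterflies spanning several thicknesses and test it on the remaining three. Erratic offsets or mismatched shapes will prompt investigation, whereas a steady shift of the expected size will not. Our conclusions will concern isolated laminae only.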